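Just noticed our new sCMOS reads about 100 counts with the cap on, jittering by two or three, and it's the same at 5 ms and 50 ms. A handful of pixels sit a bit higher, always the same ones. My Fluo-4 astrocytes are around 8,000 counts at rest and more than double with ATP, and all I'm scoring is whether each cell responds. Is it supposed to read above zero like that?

Yes, that's exactly how it should behave. The manufacturer adds an offset, commonly 100 counts, so that noise isn't clipped at zero. The jitter of two or three counts is read noise, and getting the same result at 5 and 50 ms shows that dark current is negligible at those exposures. A few consistently brighter pixels are also normal on an sCMOS, where each pixel has its own amplifier.

None of this will affect your scoring. The offset is just over 1% of your resting signal, so a rise from 8,000 to 16,000 counts gives a ΔF/F of 1.00 uncorrected and 1.01 corrected. Subtracting a cell-free background region removes it anyway.

Carry on as you are, and just use the 16-bit mode with enough headroom that your brightest ATP responses don't saturate.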